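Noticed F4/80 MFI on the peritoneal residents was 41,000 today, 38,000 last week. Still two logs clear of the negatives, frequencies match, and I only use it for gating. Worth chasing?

No, it isn't worth chasing. That's a difference of about 8%, well within normal week-to-week variation from staining time, cell number, antibody pipetting and the instrument. With two logs of separation and matching frequencies, F4/80 is doing everything you need from a gating marker.

Keep the same antibody dilution and settings, and leave enough room in the gate that a shift this size doesn't clip the population. There's no need to retitrate or rerun anything.

I'd only look again if you saw one of these changes:

- The MFI falls steadily over several runs or suddenly halves. Check the QC bead record first, then the antibody's age and lot, especially if it's a tandem dye.
- The residents start merging with the F4/80-low cells. In untreated mice, check whether you stained many more cells than usual, since a marker this abundant can use up the antibody.
- The resident frequency drops sharply. Peritoneal inflammation can make these cells disappear from the lavage, so check for neutrophils and incoming monocytes before blaming the stain.

Jot down today's value and the antibody lot so you have a baseline when you open a new vial, and carry on with the analysis.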